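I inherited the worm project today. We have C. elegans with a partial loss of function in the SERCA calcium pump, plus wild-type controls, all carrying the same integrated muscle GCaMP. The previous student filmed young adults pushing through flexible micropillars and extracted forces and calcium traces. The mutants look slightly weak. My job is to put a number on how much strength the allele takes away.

My first instinct is to divide the two means, but these muscles have contained an added calcium buffer since development. It might relieve the mutant's calcium stress while costing normal worms some force. Sharing an insertion does nothing to prevent that.

Pillar bending is visible without fluorescence, so I need both genotypes without the transgene. I will also make marker-only strains as my empty-vector equivalent, then test all six strains at matched age and assay conditions across independent cultures.

With R as mean mutant force over mean wild-type force, my answer is 1 − R in nontransgenic worms. Comparing those with marker-only worms checks the transgenesis itself.

Next comes I = R(GCaMP) / R(marker only), with an interval from the genotype-by-construct interaction on log force, allowing for culture. Above one, the sensor is concealing weakness. Raw forces will tell me which genotype moved. I won't combine strains unless that interval excludes meaningful bias.

I'm extrapolating from limited heart-tissue evidence, and worms may be unaffected. Meanwhile, I'll label the inherited estimate "with GCaMP, possibly too small."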